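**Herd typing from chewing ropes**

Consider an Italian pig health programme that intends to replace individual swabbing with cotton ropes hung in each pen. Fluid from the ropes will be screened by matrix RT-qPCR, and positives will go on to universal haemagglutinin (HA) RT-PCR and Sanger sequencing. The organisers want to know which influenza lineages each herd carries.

A rope sample forms as several pigs chew, so it blends their secretions and sometimes their viruses. Typing it depends on amplifying HA. In European pig nasal swabs, at least one universal HA set usually gives no reliable sequence, even from strong positives. The pan-HA-SIV pool rescues roughly two thirds of those failures, though few above matrix Cq 30. Whether oral fluids behave alike needs checking.

Combine the pool's four pairs (avian-derived H1, human-derived H1, 2009 pandemic H1 and H3) at 5 pmol per primer in a 25 µL one-step SuperScript III/Platinum Taq reaction. Incubate at 48°C for 30 min and 94°C for 2 min. Cycle 45 times through 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, finishing at 68°C for 2 min.

Sequence about eight fluids below Cq 28, covering local lineages, by both protocols, with positive and no-template controls. Retain the universal set only if it reads nearly all, including every lineage. Otherwise, adopt the pool for the lineages it recovers.

Because the pool can overlook one lineage in a mixture, type the ropes by lineage-specific multiplex RT-qPCR first and sequence those left untyped.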